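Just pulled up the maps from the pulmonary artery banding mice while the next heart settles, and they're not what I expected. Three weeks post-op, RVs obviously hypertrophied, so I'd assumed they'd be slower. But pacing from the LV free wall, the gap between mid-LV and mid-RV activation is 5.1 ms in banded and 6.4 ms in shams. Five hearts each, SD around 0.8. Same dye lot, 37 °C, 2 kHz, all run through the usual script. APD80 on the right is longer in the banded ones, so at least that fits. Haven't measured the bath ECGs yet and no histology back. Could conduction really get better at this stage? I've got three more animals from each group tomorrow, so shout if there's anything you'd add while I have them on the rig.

It could, since larger myocytes can conduct faster before fibrosis develops, but first I'd suspect your shams read late. Thin RV walls often give upstrokes a slow second phase, probably from the septum, delaying half-amplitude timing enough to explain your 1.3 ms. Hypertrophy may hide that signal.

Today, compare raw RV upstrokes and check your script. If it uses 50% amplitude, retime both groups at the first phase's derivative peak. A shrinking difference suggests artifact, though some bias can remain. Next consider altered geometry or activation route, then later mid-LV activation, so check the two times separately.

For tomorrow, I'd add these:

- Record mid-LV and mid-RV unipolar electrograms, timing the steepest downstroke. A real difference should persist.
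- Pace the RV directly at twice threshold, at 120, 100 and 80 ms cycles, for longitudinal and transverse velocity. Higher values would support real improvement.
- Repeat LV pacing from a fixed landmark, and photograph with a scale to compare distances.
- Record sinus and paced ECGs. A wider QRS would suggest delay you're missing.
- Include the outflow tract, and weigh the RV before fixation.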